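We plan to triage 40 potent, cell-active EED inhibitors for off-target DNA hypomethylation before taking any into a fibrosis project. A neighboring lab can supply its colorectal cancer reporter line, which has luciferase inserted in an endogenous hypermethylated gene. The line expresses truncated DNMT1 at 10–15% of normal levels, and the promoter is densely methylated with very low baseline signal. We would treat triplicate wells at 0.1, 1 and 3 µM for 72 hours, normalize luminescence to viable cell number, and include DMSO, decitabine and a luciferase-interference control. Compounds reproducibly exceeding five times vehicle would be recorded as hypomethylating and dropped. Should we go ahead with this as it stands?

We want to read luminescence as loss of DNA methylation, so let's ask what else could raise it. Effects on luciferase itself are covered by the interference control, and viability normalization handles moderate differences in growth. Seventy-two hours allows a few divisions for passive demethylation, with decitabine showing whether the line responds in that time. But decitabine only establishes that demethylation can switch the reporter on. To drop compounds, we also need to know that inhibiting EED cannot.

Here we have a problem, because EED is part of PRC2, and every one of our compounds should reduce repressive H3K27 methylation. We might argue that a densely methylated promoter will stay silent regardless, as such promoters often do in cells with normal DNMT1. This line, though, has only 10–15% of the normal amount, in truncated form. When maintenance methylation is weakened, Polycomb can take on more of the silencing at CpG island promoters. Dense methylation across the population does not exclude a minority of poorly methylated alleles held off by PRC2, and the low baseline does not tell us which mechanism is responsible.

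Now suppose we add a perfectly selective EED inhibitor. Those alleles begin transcribing with no change in DNA methylation, and against a near-zero baseline, a little expression clears fivefold. The result would be reproducible and dose-dependent, and it would pass every control. We don't know that this locus behaves that way, but if it does, we would preferentially discard our best inhibitors.

That risk is too substantial for us to use the drop rule as it stands. We should treat the reporter only as a flag, then measure methylation directly in treated and vehicle cells by bisulfite sequencing of the promoter and LINE-1 repeats, dropping a compound only if methylation actually falls.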